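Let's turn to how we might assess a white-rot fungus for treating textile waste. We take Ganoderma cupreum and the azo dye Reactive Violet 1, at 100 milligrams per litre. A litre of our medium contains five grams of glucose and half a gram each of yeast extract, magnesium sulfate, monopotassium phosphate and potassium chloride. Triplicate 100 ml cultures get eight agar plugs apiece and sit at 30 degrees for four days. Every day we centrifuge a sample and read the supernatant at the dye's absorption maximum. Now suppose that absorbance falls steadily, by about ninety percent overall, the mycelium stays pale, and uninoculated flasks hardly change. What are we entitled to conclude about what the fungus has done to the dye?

We should first ask whether the colour could disappear while the dye remained intact. Fungi growing on glucose release acids, and this lightly buffered medium could well fall to pH 3 or 4, a change that the uninoculated flasks would not share. For that to explain our result, however, the dye would have to behave like an indicator, losing nine-tenths of its absorbance over a mildly acidic range. Reactive Violet 1 is a sulfonated textile dye made to hold its shade, and such acidification should alter its spectrum only modestly. We can set that explanation aside.

The pale mycelium tells us that the missing ten milligrams or so per flask have not simply collected on the biomass, which would be deeply stained. The stable controls exclude appreciable spontaneous fading. A steady loss over days also fits the action of oxidative enzymes such as laccase, although absorbance identifies neither the enzyme nor the products and their toxicity.

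We can conclude that the fungus has chemically transformed most of the dye, disrupting its chromophore and giving about ninety percent decolourisation in four days.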